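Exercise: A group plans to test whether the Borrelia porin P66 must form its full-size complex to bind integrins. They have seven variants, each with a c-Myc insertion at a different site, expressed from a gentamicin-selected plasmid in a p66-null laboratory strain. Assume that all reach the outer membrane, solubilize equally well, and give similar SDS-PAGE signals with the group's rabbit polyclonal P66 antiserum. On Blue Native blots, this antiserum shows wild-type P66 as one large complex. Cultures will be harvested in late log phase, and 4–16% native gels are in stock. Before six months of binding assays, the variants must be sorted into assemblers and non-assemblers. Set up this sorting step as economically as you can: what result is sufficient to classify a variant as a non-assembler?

All seven variants reach the outer membrane and solubilize equally, so each lane should start with a comparable amount of P66. Plasmid loss and poor export are therefore unlikely explanations for a missing complex, and a common late log harvest keeps growth phase out of the comparison.

Once extracted, the protein meets detergent and Coomassie dye, which could separate a weakened complex that was intact in the cell. That limits what I can claim, but wild type survives the treatment, so it remains a reasonable basis for sorting.

In the gel, unassembled P66 has to go somewhere. A monomer of about 66 kDa, carrying detergent and dye, should stay well within a 4–16% gradient, so I see no reason to buy other gels. The protein could also aggregate in the well, which would remove the large band without showing that assembly had failed.

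Then it must transfer and be recognized. The equal SDS-PAGE signals tell me that the antiserum sees each variant unfolded. In a folded complex, even a polyclonal serum may depend on a few exposed loops, and an insertion could disturb those. An assembled variant might then give a blank lane. Switching to anti-Myc would not help, since tag exposure could differ at every site. Unfolding the proteins after separation should restore the conditions under which detection is known to be equal, at almost no cost.

I would run the seven variants beside wild type and the null strain on one stock gel, soak it in SDS with heating before transfer, and probe with the existing antiserum. A variant counts as a non-assembler when the full-size complex is absent and its P66 appears instead as a clear, faster-migrating species. A blank lane or signal only in the well stays unclassified. I am fairly confident that this is sufficient, provided that non-assembler is understood to mean unable to form a complex that survives extraction.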